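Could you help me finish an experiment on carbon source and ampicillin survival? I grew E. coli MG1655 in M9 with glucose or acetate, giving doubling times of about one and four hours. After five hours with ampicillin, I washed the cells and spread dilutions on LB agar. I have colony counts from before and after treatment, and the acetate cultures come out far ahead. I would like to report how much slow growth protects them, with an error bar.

Repeat the treatment and count survivors in liquid before you quote a figure. Ampicillin leaves wall-damaged cells that may recover in their own medium yet die on LB agar. Plates can miss all but about one in fifty survivors from a fast culture while counting a slow culture well, so the error inflates your ratio.

1. Sample several independent cultures per carbon source, before and after treatment. Wash each sample and restore its original volume in its own drug-free medium, either M9-glucose or M9-acetate.
2. In that same medium, make at least three tenfold series, passing 50 µL into 450 µL. Go far enough that the final wells stay sterile.
3. Incubate at the growth temperature, limiting evaporation, until no more wells turn cloudy. Allow several hours of lag plus 28 doublings, or about five days on acetate.
4. Find the most probable number (MPN) of viable cells per mL, λ, from a table or by solving Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. At dilution i, pᵢ of nᵢ wells grew, and each retains vᵢ mL of original sample.
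5. Divide each treated MPN by its pretreatment MPN. Protection is acetate survival divided by glucose survival.
6. Plate the same suspensions on LB and calculate the MPN-to-colony ratio for each medium. Expect about one before treatment. A rise afterward means plates missed survivors, and if the media differ in this ratio, report the MPN result.

Each log₁₀ MPN has a standard error near 0.58/√n, so three wells per dilution give 95% limits of about fivefold either way. Your true effect may be only a few-fold, so add wells and take the error bar from log survival across independent cultures.

The size of this bias rests on limited evidence, so measure it in your strain and, if possible, image regrowth after washout. Meanwhile, describe your data as colony-forming recovery on LB, noting that the difference in killing may be much smaller.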